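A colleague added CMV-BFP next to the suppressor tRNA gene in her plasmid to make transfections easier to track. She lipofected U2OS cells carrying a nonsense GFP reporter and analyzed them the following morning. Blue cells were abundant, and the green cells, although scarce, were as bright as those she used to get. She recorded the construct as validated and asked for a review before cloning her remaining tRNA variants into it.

I would hold off on the cloning, because both of her checks can pass in a badly impaired construct. BFP establishes delivery, and green intensity describes only cells in which suppression succeeded. The scarcity is what needs attention. Strong Pol II transcription on the same plasmid can make cells with Pol III activity several times rarer, down to less than 2% at 20 hours.

She should first calculate green cells as a share of all live cells. She should then transfect the original plasmid, the new one, and the original mixed with a separate BFP plasmid, keeping copy numbers equal and balancing mass with promoterless filler. BFP alone will define background, while a combined construct with an inactive CMV cassette will distinguish transcription from added length. Readings at 12 and 20 hours will reveal any widening gap.

The effect has been characterized in few settings, so her own percentages should decide. If the mixture preserves readthrough, she should adopt it. If one plasmid is essential, she should try a weaker promoter. Swapping tandem for convergent orientation is unlikely to rescue it.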